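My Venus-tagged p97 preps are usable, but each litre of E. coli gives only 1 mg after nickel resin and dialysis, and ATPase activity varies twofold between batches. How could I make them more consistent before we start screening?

I'd add a size exclusion step, because your batches probably contain varying proportions of active hexamer, aggregate and contaminating E. coli ATPases. Run the nickel eluate straight onto Superose 6 instead of dialysing, in 25 mM HEPES pH 7.5, 150 mM KCl, 2 mM MgCl2, 5% glycerol and 0.5 mM TCEP, and keep only the hexamer peak.

First, test your old batches side by side with a few micromolar CB-5083. Activity that survives points to contaminants, which a 5 mM MgATP wash on the nickel column helps remove. If the inhibitor-sensitive activity varies, suspect aggregation or concentration errors. Normalise to the full-length band on a gel, since free Venus and truncations inflate absorbance readings.

The yield is workable, though inducing with 0.2 to 0.5 mM IPTG overnight at 18 °C may improve it. If aggregation persists and you don't need fluorescence, drop the Venus.

For the screen itself, make enough for the whole campaign, pool the good preps and snap freeze single-use aliquots. Then run a reference inhibitor on every plate.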